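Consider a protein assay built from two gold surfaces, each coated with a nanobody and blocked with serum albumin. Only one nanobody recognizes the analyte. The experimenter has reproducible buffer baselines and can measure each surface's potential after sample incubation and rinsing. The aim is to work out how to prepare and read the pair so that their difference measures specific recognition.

A nanobody surface can change potential after protein contact even when no detectable protein remains. Albumin blocking does not rule this out.

Write the active surface's shift as b + d + p and the control's as d + q. Here b is binding, d is shared drift, and p and q arise from protein contact. Subtraction leaves b + p − q.

Three consequences follow. First, p and q are zero in buffer, so blanks cannot bound them. Second, they need no retained mass, so mass measurements cannot exclude them. Third, they depend on the nanobody, so they need not cancel. With b on the order of ten millivolts, small mismatches matter.

Suppress the contact response before defining zero: store both surfaces overnight in 1× PBS plus 10 nM lysozyme at 4 °C. Rinse with PBS, incubate for 15 minutes in blank buffer, then rinse and record baselines in 0.001× PBS.

The choice of lysozyme rests on limited observation. Test q with analyte and analyte-free matrix, p with unrelated proteins, and b with standards. Choose another blocker when assaying lysozyme or egg residues.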